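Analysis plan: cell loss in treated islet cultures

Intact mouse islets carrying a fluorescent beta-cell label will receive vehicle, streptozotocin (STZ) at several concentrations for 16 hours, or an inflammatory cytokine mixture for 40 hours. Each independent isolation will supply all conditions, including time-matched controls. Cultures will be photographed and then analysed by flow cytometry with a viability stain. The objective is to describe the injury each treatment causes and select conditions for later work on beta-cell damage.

Agents used to injure beta cells can also kill the rest of a cultured islet. STZ tends to be selective near 1 mM but almost uniformly lethal at 1.5 mM, despite its uptake through GLUT2, and cytokines can affect both populations. Total death will therefore not be reported as beta-cell death.

Samples will include the culture supernatant so that shed cells are counted. After debris exclusion, events will be classed as living beta, living non-beta or dead. No identity will be assigned to dead cells, since the label is lost during death.

The two primary outcomes will be beta and non-beta relative survival. Each is that type's living share of all cells, including the dead, divided by its share in the matched vehicle. Counting beads will test the assumption of comparable recovery.

A condition will qualify as selective only if beta survival decreases while non-beta survival remains close to one. Decreases in both will prompt dose reduction. Because the expected window has little independent support, selection will rest on our own series of 0.5, 1.0 and 1.5 mM STZ.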